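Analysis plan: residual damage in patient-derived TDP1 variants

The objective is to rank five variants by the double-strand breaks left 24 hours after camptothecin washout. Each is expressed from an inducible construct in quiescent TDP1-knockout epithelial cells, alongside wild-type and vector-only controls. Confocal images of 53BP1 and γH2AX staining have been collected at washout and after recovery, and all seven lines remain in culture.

The primary endpoint will be neutral comet mean tail moment, treated minus vehicle, at 24 hours, from a minimum of three independent experiments. Variants that cannot be distinguished will share a rank.

No line will be exempted because its staining has resolved. Genotype-specific loss of both interdependent markers can conceal persisting breaks and invert the order. As support for this effect comes from one cell background, we will repeat the imaging at the comet dose and resolve discordance with prematurely condensed chromosome spreads. Imaging alone will be reported as foci clearance.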